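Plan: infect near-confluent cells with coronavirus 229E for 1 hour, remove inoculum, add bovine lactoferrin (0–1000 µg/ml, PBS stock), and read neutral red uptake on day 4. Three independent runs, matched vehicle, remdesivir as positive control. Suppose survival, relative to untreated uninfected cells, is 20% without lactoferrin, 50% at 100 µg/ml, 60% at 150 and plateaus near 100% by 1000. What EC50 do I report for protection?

Neutral red accumulates in the lysosomes of living cells, so the day 4 signal measures how much of the monolayer has survived. Protection runs from the infected baseline of 20% to the plateau near 100%, which puts the half-maximal effect at 60% survival. The 50% survival at 100 µg/ml represents only 30/80, or about 38%, protection.

Could lactoferrin be harming the cells and only appearing antiviral? Damaged cells can make less virus, but they also take up less dye, so toxicity would push this readout down. At 1000 µg/ml, where damage should be greatest, infected cells match untreated uninfected ones. That leaves little room for toxicity large enough to shift the midpoint at a much lower dose.

Report an EC50 of about 150 µg/ml (roughly 1.9 µM) for protection against 229E-induced cell death, with lactoferrin added after infection. For the final figure and its uncertainty, fit a four-parameter logistic curve to each run and give the geometric mean of the three EC50 values with a confidence interval.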